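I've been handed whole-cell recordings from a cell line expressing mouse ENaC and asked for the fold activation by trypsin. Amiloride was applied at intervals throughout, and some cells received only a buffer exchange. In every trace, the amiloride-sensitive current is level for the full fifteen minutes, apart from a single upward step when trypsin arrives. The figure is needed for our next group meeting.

A hasty before-and-after ratio would misstate activation if the current crept upward by itself or sagged after peaking. That happens in native connecting tubules and collecting ducts, where I would need a fixed early reading and a mock subtraction. My traces, however, stay level with buffer and hold their new value after trypsin. There is no drift to remove, and any point on the plateau gives the same answer. I'll simply divide each cell's plateau amiloride-sensitive current by its baseline and report those ratios alongside the absolute currents.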